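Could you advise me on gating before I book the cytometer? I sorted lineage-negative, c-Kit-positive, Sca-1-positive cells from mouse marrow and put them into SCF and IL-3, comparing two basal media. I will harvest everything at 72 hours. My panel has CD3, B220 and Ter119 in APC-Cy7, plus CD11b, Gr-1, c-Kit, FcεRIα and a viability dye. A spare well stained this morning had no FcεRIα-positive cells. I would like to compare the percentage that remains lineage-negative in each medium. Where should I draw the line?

Use an ordinary fluorescence-minus-one (FMO) control for each lineage channel, and draw the line at the upper edge of its negative population.

That approach becomes misleading when marrow stays in SCF and IL-3 long enough for mast cells to accumulate, usually from about two weeks. Those cells bind antibodies nonspecifically and appear dimly positive, which an FMO cannot predict. Such cultures call for matched isotype controls in the full panel, together with heparin. Your harvest comes at three days and your spare well has no FcεRIα-positive cells, so that source of error is absent.

Block Fc receptors as usual and stain with titrated antibodies. Run single-stain compensation controls, and prepare the FMOs from cells grown in each medium, since their autofluorescence may differ. Gate on live single cells, apply the FMO boundaries, and count the cells that are negative in all lineage channels. Fresh marrow will show that the antibodies are working. Then compare the two media across independent cultures. You do not need heparin or extra isotype tubes for this harvest.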